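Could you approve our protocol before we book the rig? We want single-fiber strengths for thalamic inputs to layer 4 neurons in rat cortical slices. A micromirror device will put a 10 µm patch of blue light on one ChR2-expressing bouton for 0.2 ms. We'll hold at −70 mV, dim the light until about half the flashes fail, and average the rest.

One step borrows a rule from electrical stimulation while moving the stimulus onto the release site itself. A trigger applied far away launches a full signal or nothing. Applied locally, a marginal trigger may also determine how much comes out.

At cerebellar mossy fiber terminals, threshold flashes can give delayed, miniature-sized currents, about 40% of full size, probably because slow depolarization lets in less calcium. Findings from other labs are mixed, and for your boutons this is only a suspicion. If it applies, you would underrate the thalamic input even with failures removed.

Before collecting data, test each bouton from subthreshold energy upward, giving 80–100 flashes per level and looking at least 10 ms beyond each. If successes grow while their latency shortens and steadies, the threshold responses were probably partial. Take unitary strength from the lowest energy at which both success size and failure rate level off. Keep the patch small to exclude neighbors, and confirm that shifting it by about its own width abolishes the response at that energy. With that added, book the rig.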